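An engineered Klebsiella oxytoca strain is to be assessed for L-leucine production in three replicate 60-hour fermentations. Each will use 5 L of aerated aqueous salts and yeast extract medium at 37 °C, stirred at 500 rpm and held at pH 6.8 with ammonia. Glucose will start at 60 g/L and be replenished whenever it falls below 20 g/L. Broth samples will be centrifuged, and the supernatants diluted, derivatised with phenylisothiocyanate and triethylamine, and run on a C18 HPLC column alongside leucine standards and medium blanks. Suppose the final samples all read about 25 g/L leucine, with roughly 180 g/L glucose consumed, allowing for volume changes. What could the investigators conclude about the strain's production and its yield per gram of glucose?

Dividing 25 g/L leucine by 180 g/L glucose gives about 0.14 g/g, but this is the production yield only if essentially all the leucine is in the supernatant.

Leucine dissolves in water to only about 22 to 24 g/L at room temperature, and slightly more at 37 °C. At pH 6.8 it is almost entirely zwitterionic, so its solubility is near the minimum. Medium components will shift the limit somewhat, but the measured value is just where a saturated broth should lie. Further leucine can crystallise while the cells continue producing it, and a stirred, aerated, cell-rich broth is unlikely to sustain much supersaturation. Centrifugation then discards the crystals with the cells, and diluting the supernatant cannot recover them. Agreement among three fermentations offers no reassurance, because different totals would all give the same saturated reading.

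The missing amount could be substantial. At roughly 1.5 glucose molecules per leucine, the pathway ceiling is about 0.49 g/g, or 87 g/L here. Growth and by-products will reduce that considerably, but there is ample room above 25 g/L. Leucine supplied by yeast extract, by contrast, is probably below 1 g/L and is covered by the medium blanks.

The investigators can conclude that the strain produces at least about 25 g/L, with a yield of at least about 0.14 g/g. The reading most likely reflects solubility and underestimates production by an amount these data cannot reveal. They should inspect the pellets for crystals and dilute well-mixed whole broth five- to tenfold, with warming, before centrifuging and derivatising it. Deposits on the vessel and in foam should also be recovered. That total, corrected for the medium blank, gives the titre and yield to report.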